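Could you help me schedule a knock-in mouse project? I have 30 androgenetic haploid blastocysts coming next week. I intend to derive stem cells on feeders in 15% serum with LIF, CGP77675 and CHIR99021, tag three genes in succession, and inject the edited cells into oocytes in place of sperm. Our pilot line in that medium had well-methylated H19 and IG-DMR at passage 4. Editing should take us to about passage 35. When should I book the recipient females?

Booking from that passage 4 result would overestimate your pups, because continued culture in this serum medium gradually erodes both imprints. Keep 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and feeders from plating onward. Use the 15% serum for the outgrowth and one or two passages only, then move permanently to DMEM/F12 and Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX. Do not start serum-free, since those outgrowths fail to passage. Book recipients once bisulfite sequencing shows that your final edited clones are highly methylated at both regions.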